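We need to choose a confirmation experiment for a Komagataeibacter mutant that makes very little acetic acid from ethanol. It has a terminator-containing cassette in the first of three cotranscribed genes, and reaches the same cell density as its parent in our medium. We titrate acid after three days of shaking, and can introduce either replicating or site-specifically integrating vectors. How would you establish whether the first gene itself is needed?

Low acid often just means fewer cells, but your matching densities dispose of that.

What I'd think about is how much sequence the replacement will have in common with the broken locus. Shared stretches permit crossovers, and these can reconnect whatever a lesion had cut off. Your cassette probably shuts down two more genes. Should the returning copy recombine just ahead of them, their activity could restore acid production and be mistaken for that of the first gene.

Choosing a replicating vector is no guarantee against this. Such a plasmid, holding only the disrupted gene, can restore downstream expression in clone after clone, apparently by recombination. I can't say whether your organism behaves that way, so build in the test.

Start with the replicating vector. From the flasks you titrate, measure both downstream transcripts in parent, mutant, empty vector and complemented clones. Check the complemented locus by vector-to-chromosome PCR and with chromosomal primers outside the cloned fragment. Acid recovery with those transcripts still absent would support the first gene. If they reappear, make an unmarked in-frame deletion, use your integrating vector to complement at a distant site with minimal shared sequence, and measure downstream expression again.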